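A small average change after deleting a receptor gene might suggest that the receptor hardly matters. But when Htr3A-Cre is used to remove NMDA receptors from mouse interneurons, roughly half the labelled cells retain responses in the normal range. Why they escape is unknown, and including them blunts the effect.

An introduced gene can likewise seem to do little to mast cell secretion. After electroporation, cells that received no plasmid release their contents into the same well as those that did. Both errors come from crediting a method with complete reach without examining individual cells.

**Exercise**

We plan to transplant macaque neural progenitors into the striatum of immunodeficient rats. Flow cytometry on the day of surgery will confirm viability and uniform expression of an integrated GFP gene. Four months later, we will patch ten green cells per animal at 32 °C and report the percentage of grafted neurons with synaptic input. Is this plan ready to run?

**Solution**

Nothing here tests the label's reach on recording day. GFP corresponds to the deletion or the plasmid, and any neurons that lose it correspond to the unaffected cells. Those cells were wrongly included in the earlier examples, whereas these would be wrongly left out. Purifying green cells beforehand cannot prevent a later loss.

Human progenitors grafted into mouse cortex can switch off a reporter as they become neurons, even at the AAVS1 safe harbor. Green cells may therefore underrepresent mature, connected neurons. Whether macaque grafts behave similarly needs checking, or a well-connected graft could be judged poorly integrated.

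Make two additions before starting. First, identify graft neurons with a donor-specific marker validated in macaque tissue, together with NeuN, and only then score GFP. Use native fluorescence calibrated against live slices, since antibody amplification reveals cells that nobody could have targeted. Second, patch and dye-fill nonfluorescent cells, confirm their donor origin, and compare their input with that of green neurons. Until then, describe the percentage as applying to GFP-positive cells only.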